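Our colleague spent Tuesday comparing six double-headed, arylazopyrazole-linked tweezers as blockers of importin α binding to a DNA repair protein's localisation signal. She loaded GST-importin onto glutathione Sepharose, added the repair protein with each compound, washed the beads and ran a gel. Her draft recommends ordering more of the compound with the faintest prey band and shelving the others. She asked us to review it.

Most people would start with that pull-down, yet it can discard good inhibitors. These tweezers can stick to the resin, which may deplete them or tether prey there. She should shelve nothing before comparing them by fluorescence anisotropy. Mix 50 nM labelled signal peptide with one shared, soluble tweezer concentration, around 20 µM. Only then titrate importin, since established tight complexes may not come apart. Keep peptide and tweezer levels steady throughout. Fit each curve, calculate apparent KD over solvent-only KD, and favour the greatest repeatable increase, counting unresolved compounds as ties.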